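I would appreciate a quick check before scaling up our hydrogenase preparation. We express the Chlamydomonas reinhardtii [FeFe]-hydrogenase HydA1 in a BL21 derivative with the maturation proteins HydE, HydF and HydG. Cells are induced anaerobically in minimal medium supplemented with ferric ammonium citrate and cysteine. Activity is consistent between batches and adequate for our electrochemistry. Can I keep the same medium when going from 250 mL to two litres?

Yes, keep your medium. Nickel dosing becomes an issue when BL21 makes a [NiFe]-hydrogenase, because labs find different optima and each should check from 1 to at least 100 µM. Your HydA1 is an [FeFe] enzyme, and neither it nor its maturation proteins need nickel, so that titration would serve no purpose.

Scale the ingredients proportionally, retain your induction conditions, and exclude oxygen throughout harvest and purification. As with any scale-up, compare the first large batch's specific activity with your usual value, then carry on with the electrochemistry.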